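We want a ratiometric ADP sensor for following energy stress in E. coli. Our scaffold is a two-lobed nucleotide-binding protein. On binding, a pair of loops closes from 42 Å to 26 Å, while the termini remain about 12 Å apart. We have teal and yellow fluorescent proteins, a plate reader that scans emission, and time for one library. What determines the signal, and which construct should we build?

The emission ratio follows E = 1/[1 + (r/R0)^6], where r is fluorophore separation. Since R0^6 is proportional to the orientation factor κ², rearranging gives E/(1 − E) ∝ κ²/r^6. Halving κ² at fixed r thus takes E from one half to one third. Stationary termini can therefore give a signal, whereas the loop movement helps only if folding and closure survive two bulky insertions, which dye tolerance cannot establish.

Accordingly, fuse to the termini of the intact protein and sample orientations by crossing five donors with five acceptors, native and circularly permuted. Scan bacteria before and after metabolic inhibition, alongside an established sensor. Transfer trades donor emission for acceptor emission, so keep reproducible, opposite peak changes of either sign. Vary each linker over three, five and seven residues, and confirm by donor lifetime.

Titrate purified sensor with ADP, ATP and mixtures, since millimolar cellular ATP could mask ADP, then recalibrate in cells.

Rotation remains an unproven explanation, and comparisons are few. If the library fails, try exposed loops away from the pocket.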